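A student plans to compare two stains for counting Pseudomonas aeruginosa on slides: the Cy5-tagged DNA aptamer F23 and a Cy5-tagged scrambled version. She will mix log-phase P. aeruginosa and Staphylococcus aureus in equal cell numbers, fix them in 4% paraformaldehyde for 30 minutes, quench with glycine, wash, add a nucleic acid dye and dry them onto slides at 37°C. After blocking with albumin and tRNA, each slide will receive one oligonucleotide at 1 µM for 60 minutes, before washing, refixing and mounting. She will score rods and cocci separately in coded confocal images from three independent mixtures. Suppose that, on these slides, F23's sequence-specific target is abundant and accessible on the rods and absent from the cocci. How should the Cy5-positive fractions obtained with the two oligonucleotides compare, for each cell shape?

The first thing to check is whether the probe could run out or arrive too slowly. A 50 µL drop at 1 µM holds about 3 × 10¹³ molecules. Roughly a million rods with a generous 10⁵ sites each would take up 10¹¹, or under 1%. Diffusion across a 100 µm liquid layer takes a minute or two, and at a typical association rate of around 10⁵ per molar per second, binding takes tens of seconds. An hour is ample, and an affinity in the tens of nanomolar would put the sites near saturation.

Washing pulls the other way, since those rough figures imply that bound aptamer stays on for several minutes to tens of minutes. Brief washes will cost some brightness, but an abundant target should remain detectable even after a tenfold loss. She should keep the washes short and matched, then refix promptly.

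I also considered whether fixation and drying could make one species trap DNA or bind Cy5, creating selectivity that living cells lack. Both treatments do change permeability, but the scrambled probe has the same dye, length and charge, so it should show much the same uptake. To erase the difference, that background would have to rival saturated binding to an abundant target after blocking and washing, which is unlikely. Your premise also places the target on the rods as they sit on these slides, so behaviour in living cells does not affect this comparison.

I would expect most rods, probably nearly all, to be Cy5-positive with F23 and few to be positive with the scrambled sequence. Cocci should give similarly low fractions with both probes, although their background need not match that of the rods exactly. With the same imaging settings and threshold for both probes, the only large difference should be on the rods.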